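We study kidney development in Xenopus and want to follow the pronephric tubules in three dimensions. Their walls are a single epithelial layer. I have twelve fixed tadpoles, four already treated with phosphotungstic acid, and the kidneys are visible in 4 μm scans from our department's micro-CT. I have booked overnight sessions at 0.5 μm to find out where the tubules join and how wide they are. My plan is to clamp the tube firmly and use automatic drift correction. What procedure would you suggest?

Keep the clamp, but also shield the specimen with reflective Mylar. At 0.5 μm, your tadpole will spend all night near the source, absorbing radiant heat that may have mattered little in the coarse scans. Thin epithelia can then lose contrast or fold inward. Drift correction handles displacement of the whole specimen, but cannot reverse changes within it.

Begin with confocal imaging of the kidneys in the animals you have not yet stained. You need this reference for tubule widths, because CT preparation can narrow or close lumens.

Next, melt cocoa butter until it is barely liquid, and use it to embed a stained tadpole in a plastic straw about 4 mm in diameter. Leave it to harden. It will prevent drying without squeezing the animal.

Now apply the shield. Roll a few turns of reflective Mylar snugly over the section holding the tadpole, fastening them above and below the field of view. X-rays pass through readily while radiant heat is reflected. Make sure nothing catches over 360 degrees.

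Once the temperature has settled, compare two views from an identical angle, separated by several minutes. Continued motion calls for extra turns or more distance from the source. Then scan the kidney at 0.5–0.6 μm. For wider anatomical context, use about 1.5 μm or join overlapping fields.

For analysis, try a simple grey-value threshold. Cocoa butter is crystalline, yet it looks featureless in ordinary absorption scans, probably because its attenuation hardly varies. Correct for voids or grain only where they turn up.

Finally, look for crisp, unbroken tubule walls, identify them histologically, and judge lumen shape against your optical reference, since sharpness does not rule out shrinkage.

The evidence for Mylar is qualitative and sparse. Set aside one tadpole to scan covered and afterwards uncovered, so that lasting heat injury cannot spoil the covered image.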